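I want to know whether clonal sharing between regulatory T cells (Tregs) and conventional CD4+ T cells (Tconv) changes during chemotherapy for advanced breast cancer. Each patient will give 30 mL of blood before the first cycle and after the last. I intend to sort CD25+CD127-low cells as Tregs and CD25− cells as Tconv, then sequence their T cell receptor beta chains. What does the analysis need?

Breast cancer and Treg–Tconv overlap together remind me of CD25+CD127+ cells. Inside breast tumors, these can resemble activated Tregs and share clones with them, so calling them conventional on CD127 alone can raise the measured overlap. With tumor tissue, I would keep them as a third population and calculate overlap with them separate and pooled.

But my samples are blood, where the standard gates separate Tregs from Tconv cleanly. Both of my gates also exclude double-positive cells, so whatever those cells are, they won't be counted as Tconv. The ordinary two-way sort is right.

1. I will isolate mononuclear cells the same way at both visits and stain for viability, CD3, CD4, CD25 and CD127.
2. I will gate live, single CD3+CD4+ cells and use fluorescence-minus-one controls to help place the boundaries consistently.
3. I will sort CD25+CD127-low and CD25− cells, record the counts and rerun a little of each fraction to check purity. Where possible, I will match cell inputs between visits.
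4. I will prepare all libraries with one protocol, putting each patient's visits in the same batch with unique dual indexes.
5. I will keep productive rearrangements and define a clone by its V gene, J gene and CDR3 nucleotide sequence.
6. I will subsample each subset to the same number of molecules across visits, since deeper sampling finds more shared clones.
7. For each visit, I will divide the number of clones found in both subsets by the number found in either, which gives the Jaccard index.
8. I will plot each patient's two values and compare them with a Wilcoxon signed-rank test.

I will book the two-way sort as planned and report the change as a change in circulating Treg–Tconv overlap.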